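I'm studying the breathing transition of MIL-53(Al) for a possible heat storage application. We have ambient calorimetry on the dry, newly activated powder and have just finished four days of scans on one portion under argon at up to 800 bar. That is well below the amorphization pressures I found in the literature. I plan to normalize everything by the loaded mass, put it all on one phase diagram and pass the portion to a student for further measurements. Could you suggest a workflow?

Start by finding out whether you recovered the material you loaded. Damage thresholds depend on the medium, and argon can enter these pores. A penetrating gas can lastingly shift a flexible framework's transition by tens of kelvin within hours and deactivate much of it, partly through densification. That behavior is known for ZIF-4 in nitrogen, so your combination needs its own test.

Rescan the used portion over a wide range at ambient pressure. Also hold fresh portions in argon for increasing times, rescanning until the results plateau. Compare fresh and exposed powder by quantitative diffraction above and below the transition.

If nothing changes, proceed as planned. Otherwise, treat the exposed powder as a new material. Calculate its active mass fraction, f = 1 − w(dense) − w(untransformed), and report ΔS(total) alongside ΔS(total)/f, which is a lower bound if inactive material goes unquantified. Use the post-exposure ambient scan as your reference, but fit only pressurized points, since gas may escape on release. Have your student remeasure before starting, because activity may keep falling with storage and cycling.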